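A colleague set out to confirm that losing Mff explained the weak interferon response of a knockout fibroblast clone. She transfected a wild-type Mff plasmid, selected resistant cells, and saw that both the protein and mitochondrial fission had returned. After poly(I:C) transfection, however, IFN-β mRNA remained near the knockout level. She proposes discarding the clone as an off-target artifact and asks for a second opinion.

She should keep the clone for now. In stable lines, wild-type Mff can become overphosphorylated at the AMPK site, serine 146, which permits fission while inhibiting its antiviral function. Both of her checks would miss this. The explanation rests on limited evidence, so she should test it by blotting for phosphorylated and total Mff and comparing their ratio with parental cells. She should then repeat the rescue against empty vector, using either unselected cells about a day after wild-type transfection or a stable S146A line, in which that site cannot be phosphorylated.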